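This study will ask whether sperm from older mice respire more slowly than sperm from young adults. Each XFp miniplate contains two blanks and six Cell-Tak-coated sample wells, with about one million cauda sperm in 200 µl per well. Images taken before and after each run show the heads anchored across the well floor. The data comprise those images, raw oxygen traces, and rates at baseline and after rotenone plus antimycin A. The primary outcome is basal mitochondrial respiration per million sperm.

Rates will be normalized to the total number of attached sperm in each well.

A different denominator is needed when sperm swim freely. The XFp measures within a temporary 2 µl chamber, so only 1% of an even 200 µl suspension contributes. Such assays need about eight million sperm per well and are normalized to the post-run concentration multiplied by 2 µl. Here, the images show that the sperm stayed anchored to the floor, where the chamber forms. The ordinary load and ordinary normalization therefore apply, and a volume correction would overstate respiration about 100-fold.

The analysis will proceed as follows.

1. We will inspect the blanks and apply the standard background correction to each plate.
2. We will confirm that raw oxygen recovers between readings and that baseline rates level off. Wells with failed injections, bubbles or persistent drift will be excluded by an analyst who does not know the age group.
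3. We will average the last three baseline readings in each well.
4. We will subtract the mean rate remaining after rotenone plus antimycin A to obtain basal mitochondrial respiration.
5. We will count sperm heads in evenly spaced fields from the post-run images, then multiply the mean count per unit area by the area of the well floor.
6. We will calculate respiration per million sperm as basal mitochondrial rate / (attached sperm per well / 10⁶), expressed in pmol of oxygen per minute per million sperm.
7. We will average replicate wells for each male, because the mouse is the independent unit.
8. We will compare the age groups in a linear model that accounts for assay day, and report the difference with its 95% confidence interval.

The report will show each animal's value, list any excluded wells, and state the coating and counting procedure so that readers can see which cells the rates refer to.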